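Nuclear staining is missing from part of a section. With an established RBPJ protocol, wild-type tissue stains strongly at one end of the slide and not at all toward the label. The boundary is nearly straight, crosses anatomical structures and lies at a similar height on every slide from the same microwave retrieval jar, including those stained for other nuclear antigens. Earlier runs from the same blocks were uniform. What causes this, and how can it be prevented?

The retrieval buffer almost certainly fell below the top of the sections, through underfilling, evaporation or boiling over. Slides stand with their labels uppermost, so tissue at that end is exposed first and either dries or misses retrieval. A straight boundary at the same height across slides and antigens marks the liquid level.

To confirm it, run the usual program with blank slides and the usual fill, then compare the remaining buffer level with the boundary on an affected slide.

- Use a larger vessel, with buffer at least 2 cm above the tissue and headroom for boiling.
- Cover it loosely and reduce the power once it reaches a simmer.
- Check the level every five minutes, replacing evaporation with hot distilled water or spills with hot buffer.
- Keep the sections submerged throughout cooling, and mount future sections toward the end away from the label.

If the level remains hard to control, use a steamer or a water bath at 95 to 98°C for about 20 to 30 minutes, checking the timing on wild-type tissue first.

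Repeat the affected staining on fresh sections, since tissue that dried while hot may not recover. Irreplaceable slides are worth retrieving and staining again, but should not be used for quantification.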